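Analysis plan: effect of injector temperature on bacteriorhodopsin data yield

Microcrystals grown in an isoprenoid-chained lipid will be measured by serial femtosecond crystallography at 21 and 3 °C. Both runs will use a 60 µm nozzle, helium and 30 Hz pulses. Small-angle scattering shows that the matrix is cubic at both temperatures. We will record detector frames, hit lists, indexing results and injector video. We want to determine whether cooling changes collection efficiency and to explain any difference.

Stream diameter will be measured first, at the interaction point during X-ray exposure, by averaging dozens of readings per temperature. Neither nozzle size nor offline extrusion is an adequate substitute. A chilled, stiffer matrix can emerge wider and then collect in lumps, whereas a warm one is regularly severed by the pulses. The added path may raise the hit rate about twofold.

With r as the cold-to-warm diameter ratio and H as the warm hit fraction, we will calculate λ = −ln(1 − H) and roughly predict cold hits as 1 − exp(−rλ), assuming randomly distributed crystals.

Our primary outcome will be indexed frames per collected frame, which we expect to rise. Indexing success among hits would mislead on its own, because it falls as multiple-crystal shots become common. We will compare it with −(1 − H)ln(1 − H)/H, using each run's own H, and investigate false hits or damage if it is far lower.

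Because prior support is scant, we will examine unindexed hits directly for overlaps and assess resolution and signal-to-noise on subsets of matched size.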